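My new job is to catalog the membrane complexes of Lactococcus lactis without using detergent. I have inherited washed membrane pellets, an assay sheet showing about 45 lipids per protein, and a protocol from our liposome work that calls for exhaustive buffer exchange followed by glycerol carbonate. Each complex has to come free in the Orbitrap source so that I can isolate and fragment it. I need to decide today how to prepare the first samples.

That protocol was built to strip away as many as 1,000 lipids per protein. With only 45, I should not need such a strong supercharger. I do need about 2,000 microscans per fragmentation spectrum, from crowded vesicles that are liable to aggregate. Plain glycerol, which I would ordinarily wash out, adds modest charge and protects membranes, so I will use it in place of glycerol carbonate.

I will homogenize in 500 mM ammonium acetate and cavitate under nitrogen near 750 psi for 20 minutes on ice, aiming for 100–200 nm vesicles. After cleanup on a 100 kDa filter, my final sample will contain that buffer, 5% (v/v) glycerol and roughly 300 μg/mL protein. I will begin with 4–5 μm emitters, −160 V desolvation, 300 °C and 5 V in the collision cell.

The lipid argument is plausible but unproven, so I will also spray a portion without glycerol, changing nothing else. I will judge by how many complexes resolve and whether the signal holds to the end.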